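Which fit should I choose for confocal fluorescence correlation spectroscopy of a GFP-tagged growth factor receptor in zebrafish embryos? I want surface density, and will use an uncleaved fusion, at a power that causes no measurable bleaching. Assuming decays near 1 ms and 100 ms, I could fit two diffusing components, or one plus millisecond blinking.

Best answer: Most people would worry about bleaching such a slow protein, but your power setting covers that.

Consider instead how much besides membrane lies in your sample. When a method cannot distinguish what is established in a structure from what is passing close by, it overcounts. Whole-fly PCR exaggerates tsetse infection this way, by detecting parasite DNA left from a meal. Your whole fly is a focus around 2 µm deep, and the passing material would be internal receptor. A blinking fit would add it to your surface density.

I would start with two components. For adrenergic receptors, the millisecond decay can arise from diffusing, membrane-bound protein inside the cell, so an uncleaved fusion is no protection. Make the slow component 2D and the fast one 3D, and multiply their sum by photophysics initialized at 5–10 µs. Your embryos may behave differently, so first open the pinhole to double its diameter in a few cells. Keep the 3D term if the fast time grows, and otherwise treat that decay as photophysics.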